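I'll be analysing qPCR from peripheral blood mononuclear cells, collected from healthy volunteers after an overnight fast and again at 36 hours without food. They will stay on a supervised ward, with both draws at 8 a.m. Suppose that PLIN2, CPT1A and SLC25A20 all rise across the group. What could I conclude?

Secret snacking is little concern on a supervised ward.

My inference rests on indicator genes, whose meaning can change between species, making a real response look absent. These three are an example. In blood mononuclear cells from mice fasted for 24 hours, Cpt1a and Slc25a20 can stay flat while Plin2 falls, and decreases in Srebf1, Insig1 and Scd1 serve better. That difference is unexplained and reports vary, so a mouse project would need to check it.

My donors are people, though, and 36 hours against an overnight fast is just the comparison in which these PPARα targets work. I can take the rise at face value and report that the sampled cell population shows the expected transcriptional response to fasting.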